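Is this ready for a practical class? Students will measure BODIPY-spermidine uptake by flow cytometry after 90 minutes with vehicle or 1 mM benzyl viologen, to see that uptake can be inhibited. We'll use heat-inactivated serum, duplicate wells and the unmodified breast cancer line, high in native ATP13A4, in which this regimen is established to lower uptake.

Best answer: With any borrowed inhibitor, I ask whether it is being taken beyond the cells where it works. A drug may depend on a step peculiar to one cell type and lose its effect elsewhere. Benzyl viologen, perhaps for that reason, fails to reduce uptake in non-tumorigenic breast cells overexpressing ATP13A4. With those you would use the competing substrate MGBG, at 10 µM for 30 minutes beforehand.

You, however, are keeping the responsive line, its native transporter, the dose and the timing. Nothing is being extrapolated, so your students should see lower fluorescence in the treated wells. Run it as written, with 1 mM benzyl viologen for 90 minutes.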